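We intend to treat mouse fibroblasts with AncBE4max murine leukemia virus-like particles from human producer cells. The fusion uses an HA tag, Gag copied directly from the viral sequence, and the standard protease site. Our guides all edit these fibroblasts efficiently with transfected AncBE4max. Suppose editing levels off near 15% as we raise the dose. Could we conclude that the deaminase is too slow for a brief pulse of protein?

Most people would question the guides, but yours already work with this editor in these cells. What concerns me is that you'd be varying the number of packages without knowing their contents, and those contents are synthesized joined to a carrier. If the carrier's sequence is expressed poorly, its partner is scarce too. Adding more lightly filled packages stops helping once cells can take up no more.

In your system, viral Gag codons probably hold down production of the fusion, while helper Gag-Pol goes on assembling particles regardless. Saturated uptake could thus produce the same plateau as a slow enzyme, and you'd underrate the deaminase, possibly severalfold. You could conclude only that this formulation levels off at 15%.

To go further, change the loading while holding the enzyme constant. Recoding the fusion's Gag for human expression gives around twice as much packaged AncBE4max, although the mechanism isn't established. Choose human codons despite your mouse recipients, since the producers do the translating. Keep every amino acid, the editor's coding sequence and the helper as they are.

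Make old and new particles side by side, compare editor-to-p30 ratios by ELISA, and repeat the titration across several sites. More cargo with more editing at a matched dose would show that supply was limiting. More cargo with unchanged editing would justify examining deaminase speed, together with guide loading, release and uracil repair.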